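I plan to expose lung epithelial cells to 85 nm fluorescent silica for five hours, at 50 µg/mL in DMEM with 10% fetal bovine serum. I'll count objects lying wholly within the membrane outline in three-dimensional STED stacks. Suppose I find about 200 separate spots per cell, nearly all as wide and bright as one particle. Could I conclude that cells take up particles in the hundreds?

Most people would ask about particles stuck to the outside, but your three-dimensional outline excludes those.

You are also reading objects as units, which gives low numbers whenever several merge. DNA assembly software makes that mistake when it collapses two identical vector copies into one. For it to spoil your count, particles would have to gather into unresolved groups, as they can on cells in serum-free medium, where micrometre-sized masses saturate the detector and resist segmentation.

Your medium contains 10% serum, however, which prevents those masses at this dose, and the spots you describe match single particles. So yes, the conclusion would hold. Count as planned, and report about 200 objects per cell under these exposure conditions.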